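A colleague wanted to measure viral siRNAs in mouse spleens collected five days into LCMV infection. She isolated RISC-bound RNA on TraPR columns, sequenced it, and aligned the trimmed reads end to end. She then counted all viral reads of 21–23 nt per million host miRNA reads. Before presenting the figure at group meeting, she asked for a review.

The denominator is fine, but the numerator probably mixes two populations. LCMV yields abundant terminal fragments bearing an untemplated 5′ G, apparently largely without Dicer. Most are 20 nt long, yet 21-nt forms enter her count. TraPR retains them, and her aligner either drops them or disguises the G as a mismatch.

She should remap locally against mouse and full-length viral sequences, counting multimappers once and adding up to three soft-clipped bases back into each length. After checking whether the reference includes the extra G, she should flag reads carrying it at either end of either segment. On reverse-strand records, it is a trailing C. Masking the ends would be a mistake, since likely Dicer products cluster there.

Her figure should show 1,000,000 × unflagged 21–23-nt viral reads ÷ host miRNA reads, beside the value including flagged reads. Exclusion is a precaution that may cost some true siRNAs, so both values matter. Unless both strands peak near 22 nt, the axis should read "candidate siRNA-sized reads."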